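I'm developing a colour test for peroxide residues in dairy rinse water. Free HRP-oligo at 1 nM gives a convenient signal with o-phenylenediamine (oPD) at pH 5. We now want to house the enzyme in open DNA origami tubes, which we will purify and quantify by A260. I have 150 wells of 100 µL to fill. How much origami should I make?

The customary calculation equates one tube with one free enzyme and gives 15 pmol. However, A260 also counts empty tubes, and confinement may alter catalysis. In conditions like yours, tubes can deliver only a fifth of the free rate, even with four capture strands, and less with TMB. Conversely, HRP in well-filled closed cages can turn over ABTS nearly ten times faster than free enzyme at pH 7.5. Labs' findings conflict for untested reasons, so check your own tubes.

Make a small batch with several capture strands. Assay 0.1, 0.3, 1, 5, 10, 20 and 40 nM beside 1 nM conjugate, keeping buffer, oPD and peroxide identical. Carry tubes without capture strands through loading and purification to reveal leftover enzyme.

From blank-corrected initial slopes, divide the rate per mole of tubes by the rate per mole of conjugate. Call this r, and use 1 nM / r. Should r be 0.2, you would need 5 nM, or 75 pmol. Add repeats, then divide by your purification recovery.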